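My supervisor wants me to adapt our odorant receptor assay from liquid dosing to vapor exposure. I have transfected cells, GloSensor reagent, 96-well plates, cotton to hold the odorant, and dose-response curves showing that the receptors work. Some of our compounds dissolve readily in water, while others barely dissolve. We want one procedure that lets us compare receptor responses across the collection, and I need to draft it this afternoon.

The first thing to fix is how much medium stays on the cells. I will specify 50 µL everywhere, including for the poorly soluble compounds. A diffusion calculation would tell me to use as little as possible, but it would point me the wrong way. At 20 µL, I should expect only about a third as much response. The calculation leaves out possible drying, osmotic stress and substrate loss, and it is unclear which matters most. Unequal volumes would also create apparent differences between receptors.

I cannot call 50 µL optimal, since the evidence is slim and deeper medium might do better. I will bracket it in 10 µL increments, stopping before the liquid touches the cotton. At each time point, my measure will be 100 × (stimulated signal − unstimulated signal at the same volume) ÷ (peak difference at 50 µL). I will compare peaks from at least three independent runs and inspect the baselines. Direct forskolin, at equal final concentration throughout, will help reveal whether shallow wells have lost their ability to report cAMP.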